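"Two methods made the flies sick, so they need this gene." That reading is too quick. RNA interference and CRISPR in body cells can both disable flies, while those inheriting a null mutation are fine. So many insults cause sickness that the agreement possibly reflects two unrelated artifacts.

Now take starved cells, in which a tethered protein, freed by adding biotin, is slow to travel. Is all export slow? Other assays can say no. Possibly the release is delayed, or just that cargo, and further cargoes on the same tether can't establish a general defect. In both stories, agreement leaves a rival explanation untouched.

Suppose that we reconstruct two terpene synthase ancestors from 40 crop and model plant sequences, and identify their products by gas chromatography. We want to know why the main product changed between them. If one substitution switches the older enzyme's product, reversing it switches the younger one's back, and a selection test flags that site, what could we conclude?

Ask whether one mistake could leave all three results standing. When tests share an input or a readout, they can be wrong together. Our product switch is like the sick fly, an outcome compatible with more than one story. Our sequence set is like the tether, common to everything we tried. If those plants acquired the residue independently, reconstruction may put it in their ancestor. Both mutants would behave beautifully, and we would date the change too early.

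So we could say that the substitution suffices, but not that it happened on that branch. Another functional test won't help. We need the neglected relatives: search genomes and transcriptomes, especially early offshoots of each lineage, and reconstruct again. See whether the residue arises once on our branch or repeatedly in younger clades. Then test the revised candidates in the revised ancestor, and credit one with the historical shift only when its date and its effect both survive.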